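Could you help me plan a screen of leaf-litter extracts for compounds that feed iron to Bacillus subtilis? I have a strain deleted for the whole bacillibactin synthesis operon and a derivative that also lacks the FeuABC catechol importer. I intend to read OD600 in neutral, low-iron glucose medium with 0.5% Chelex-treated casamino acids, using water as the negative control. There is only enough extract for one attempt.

Test your water control before spending any extract. Casamino acids can supply catechol-like iron carriers, and stripping metals with Chelex may leave them behind. Your parent could then grow unaided and conceal active extracts. The evidence comes from staphylococci, so whether FeuABC accepts this material needs checking.

1. Wash both strains and grow them with and without casamino acids, crossing each condition with zero or about 20 µM added FeCl₃.
2. Suspect a carrier if the supplement preferentially helps the parent and iron evens out growth. Restore feuABC to confirm. A deficit that survives added iron suggests a different problem.
3. Screen without the supplement if possible. If iron-replete yield is too low, use the smallest adequate amount of filter-sterilized, purified amino acids, covering any auxotrophy, and validate that medium too.
4. Start once both strains struggle without ligand, both grow with excess iron, and bacillibactin rescues only the parent.
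5. Score each extract as its blank-corrected OD minus that of the water control. Credit FeuABC when the score falls in the mutant and recovers on complementation.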